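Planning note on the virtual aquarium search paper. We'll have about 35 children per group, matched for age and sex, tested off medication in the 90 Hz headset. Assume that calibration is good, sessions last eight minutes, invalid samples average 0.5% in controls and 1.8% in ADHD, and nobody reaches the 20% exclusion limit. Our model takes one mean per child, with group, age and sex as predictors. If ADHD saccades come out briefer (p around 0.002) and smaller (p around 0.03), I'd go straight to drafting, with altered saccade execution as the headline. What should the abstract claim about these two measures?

How finely can this headset time a saccade? At 90 Hz, samples are 11 ms apart, so a typical saccade spans only three to five. Does that alone create a group difference? Probably not, since rounding error largely averages out over many events. Matching, medication status and good calibration remove other obvious worries.

Does passing the 20% limit make data loss harmless? That sort of limit suits measures like total looking time, where a missing sample barely matters. Here one missing sample can truncate a saccade or split it in two. The pieces are both briefer and smaller. Discarding damaged events can also shorten the mean, because long saccades are hit more often.

Is 1.8% against 0.5% enough? With scattered losses and five samples per saccade, about 9% of saccades would be touched in ADHD and 2.5% in controls. That could move the mean by a millisecond or a few. Means built from hundreds of events can be tight enough for that to reach significance. Long blinks would matter less, while losses during fast eye movements would matter more. Your model cannot separate any of this from diagnosis.

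If the difference is real, does it show altered execution? Not yet. Smaller saccades are normally briefer, and children searching freely choose their own targets. The smaller p value for duration does not settle that.

I think a tracking artifact is a serious possibility, though unproven. Before drafting, I would impose the ADHD children's gap patterns on clean control recordings and rerun detection, to see whether both effects appear. I would also compare durations at matched amplitudes, using only saccades clear of gaps. Unless the duration effect survives both, drop the execution headline. The abstract should say that detected saccades were briefer and smaller in ADHD, and that unequal tracking loss may explain both.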